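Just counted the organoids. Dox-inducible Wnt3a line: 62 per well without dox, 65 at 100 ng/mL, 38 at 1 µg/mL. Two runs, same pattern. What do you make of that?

I read that as no added effect at 100 ng/mL and a roughly 40% drop at 1 µg/mL, most likely from dox toxicity, though excess Wnt could also do it. Run the parental line alongside at 0, 100, 300 and 1,000 ng/mL. If it drops too, blame the dox.

The flat result could mean poor induction, a medium that already supplies enough Wnt, or a leaky construct. Check Wnt3a and Axin2 by qPCR in both lines at 24 hours. If Wnt3a doesn't rise in yours, try fresh dox or another clone. If only Wnt3a rises, signalling is probably saturated, so withdraw any added Wnt or CHIR, keep R-spondin, and see whether dox rescues growth. If expression and counts already exceed the parental line's without dox, leak may be supplying the benefit, so confirm with a second clone.

Look at size and shape in your existing wells too, since extra Wnt often makes organoids larger and more cystic without changing their number.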